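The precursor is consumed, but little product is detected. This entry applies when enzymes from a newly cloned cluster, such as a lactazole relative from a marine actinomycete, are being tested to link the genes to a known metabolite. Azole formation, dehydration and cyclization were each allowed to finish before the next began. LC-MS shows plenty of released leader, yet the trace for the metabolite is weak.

The likely cause is an overdehydrated macrocycle lying outside your extraction window. Released leader suggests that cyclization worked, so adding more macrocyclase at the end is unlikely to help.

To diagnose it, count every core serine not used in an azole, including those left intact in the metabolite. Starting from the unmodified precursor, subtract 20.026 Da per azole and 18.011 Da per counted serine, and allow for threonines reacting too. Compare this with the intermediate sampled before cyclization. Deduct the leader amide and one further water to obtain the macrocycle mass. Extract that mass, the native mass and at least one water on each side. Also search ±100 m/z around the 4+ precursor for stalled material.

Extra dehydration is thought to arise because disfavored sites keep reacting when no macrocyclase is there to remove the substrate. Supplying macrocyclase together with dehydratase after azole formation can cause the opposite error, a product one water heavy.

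As a remedy, try all enzymes from time zero. This guidance rests on lactazole, and some pathways naturally work azoles-first, so test the three arrangements side by side.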